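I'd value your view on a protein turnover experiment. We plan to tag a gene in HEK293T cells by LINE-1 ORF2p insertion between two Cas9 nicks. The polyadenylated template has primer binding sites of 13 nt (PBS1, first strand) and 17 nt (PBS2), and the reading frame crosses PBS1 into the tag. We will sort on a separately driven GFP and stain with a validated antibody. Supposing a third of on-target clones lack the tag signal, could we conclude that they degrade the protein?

Most readers would query the antibody, but you have validated it.

I am more concerned that you select on something that survives an inexact join, and then measure something that needs an exact one. A copying enzyme that prefers a site other than the intended one, and will work from a poorly paired primer, can deliver the whole cargo with extra bases attached. Selection never sees the difference.

In your system the preferred site is the poly(A) tail, where ORF2p apparently extends the genomic flap. That would put template sequence into your reading frame, often shifting or terminating it. GFP would still be made, so clones that never synthesise the tag would be mistaken for clones that destroy it.

You could not draw that conclusion, because the first-strand junction is the error-prone one. With 13 nt, it may be correct in only half the reads while PBS2 is correct in more than 95%. Rebuild with both sites close to 30 nt, which can give around 80% at a comparable insertion rate. Going to 50 nt lowers that rate. These are rough guides from limited work, and errors will remain. Sequence both junctions in each clone, confirm the payload with spanning long reads, and study turnover only in clones with an intact frame.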